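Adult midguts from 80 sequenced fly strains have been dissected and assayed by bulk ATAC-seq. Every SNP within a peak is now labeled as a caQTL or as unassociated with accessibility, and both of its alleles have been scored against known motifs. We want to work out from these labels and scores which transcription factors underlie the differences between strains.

Each library sums enterocytes, enteroendocrine cells and progenitors. Suppose an enteroendocrine factor's motif is disrupted R times as often by caQTLs as by controls within that lineage's regions, and equally often elsewhere. If those regions contain a share w of caQTLs, and baseline rates are similar, then

pooled enrichment = wR + (1 − w) = 1 + w(R − 1).

A small w pushes this toward 1, hiding the factor. To recover R, make w equal 1 by testing only those regions. Since R is relative to the local disruption rate, the controls must come from there too. Otherwise, differences in ordinary motif content enter the ratio.

So take each cell type's regions from an independent adult midgut single-cell ATAC atlas. Inside each set, tabulate caQTLs and unassociated SNPs by whether their allelic score difference exceeds a cutoff, trying values near 2. Apply Fisher's exact test, correcting across motifs and sets.

Smaller sets also mean fewer counts, and the net benefit is sparsely documented. Check it against a covariate-matched pooled analysis, which also captures gut-wide factors.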